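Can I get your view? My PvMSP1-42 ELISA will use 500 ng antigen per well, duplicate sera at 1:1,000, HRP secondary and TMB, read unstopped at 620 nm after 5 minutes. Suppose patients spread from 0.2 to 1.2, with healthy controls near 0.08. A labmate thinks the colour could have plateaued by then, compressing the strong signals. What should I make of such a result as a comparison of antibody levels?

Let's start with what a plateau would require. Either the wells run short of substrate, or the enzyme stops working, or the reader reaches its limit. An absorbance of 1.2 is comfortably within a normal reader's range, so we can concentrate on the chemistry.

Assuming 100 µL per well, we have a light path of about 0.3 cm. The blue product absorbs at roughly 30,000 per molar per centimetre at 620 nm, so our strongest well contains around 0.13 mM product. Typical reagents supply on the order of 1 mM TMB and comparable or greater peroxide. We have therefore used perhaps 10 to 20% of the substrate, which could bend the response slightly but leaves us well short of exhaustion. HRP also normally keeps developing colour well beyond five minutes. If a ceiling were dominating, we would expect strong sera to bunch at one value, whereas we have a broad spread ending at a modest absorbance.

Since the reaction is still running, we should also consider timing. A 30-second difference in development is about 10% of five minutes. That could swap close neighbours, but it cannot turn 0.2 into 1.2, and adding substrate with a multichannel pipette in reading order keeps it small.

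So we can take the result as a sound relative comparison: patients have more PvMSP1-42-binding antibody than controls and differ substantially among themselves, with those near 0.2 judged against the control cutoff. Your labmate's plateau is unlikely, and reading one plate at three, five and seven minutes would show whether the top wells are still climbing. We should report absorbance at 1:1,000, since binding reflects both amount and affinity and need not be proportional to concentration. If we want fold differences in antibody, we can read them from a dilution curve of pooled positive serum.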